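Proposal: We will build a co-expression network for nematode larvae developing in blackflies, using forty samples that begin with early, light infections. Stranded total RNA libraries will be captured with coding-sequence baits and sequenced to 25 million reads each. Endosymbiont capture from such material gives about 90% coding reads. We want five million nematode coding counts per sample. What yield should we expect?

Review: The only benchmark offered comes from a different kind of organism. When the wanted molecules are a tiny part of a mixture, even slight carryover of the rest can dominate the product, so purity achieved with one target is a weak guide to another.

In these libraries the bulk is rRNA. It largely disappears in bacterial capture, yet can make up over half of the reads assigned to a scarce nematode. Nobody has established why. Your early samples would suffer most, and weak genes missed there could appear to switch on together later, creating a false module.

Coding-sequence capture may be no substitute for poly(A) selection in a eukaryote. Budget for 20-30% of nematode-mapped reads being countable. If a quarter of all reads map to the worm and a fifth of those are coding, you will get just over one million counts, and would need about 100 million reads to meet your goal. With poly(A) selection first, both fractions should be near half, making about 20 million sufficient.

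I recommend that change. These figures rest on thin evidence and experience elsewhere is mixed, so pilot the lightest infection. Map against all organisms at once, retain multimappers to measure rRNA, and recalculate depth before committing the other samples.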